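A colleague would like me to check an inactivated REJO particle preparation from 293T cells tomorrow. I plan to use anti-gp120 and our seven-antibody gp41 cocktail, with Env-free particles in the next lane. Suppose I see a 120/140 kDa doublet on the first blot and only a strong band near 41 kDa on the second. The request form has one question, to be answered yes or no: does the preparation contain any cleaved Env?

What would make the cocktail inadequate here? It falls short when its failure to stain the doublet is used to declare both bands gp120. In REJO from 293T cells, the gp41 antibody 2F5 weakly stains the upper band that the cocktail leaves blank, so that band probably holds some gp160. If the form asked whether cleavage was complete, I would need to pursue that.

But it asks only whether any Env is cleaved, and my evidence for that would be a band that is present. Free gp41 arises when gp160 is cut. Whether the 140 kDa material is precursor, a gp120 glycoform or a mixture, free gp41 still demonstrates cleavage. No outcome on a 2F5 blot could change my answer.

I'll go ahead with the cocktail at 1 µg/ml of each antibody, as usual. If the band near 41 kDa appears in the sample and not in the Env-free lane, I'll answer yes and attach the image.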